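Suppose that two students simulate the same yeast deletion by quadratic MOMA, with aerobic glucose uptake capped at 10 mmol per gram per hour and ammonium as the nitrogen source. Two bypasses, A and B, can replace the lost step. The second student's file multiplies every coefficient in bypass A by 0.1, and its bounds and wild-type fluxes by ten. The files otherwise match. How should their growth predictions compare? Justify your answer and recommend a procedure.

Model answer: The calculation seeks a nearest point, and the students have drawn some of its axes to different scales. Stretching an axis leaves the set of physical possibilities intact, but alters which possibility lies closest. An answer chosen by distance can therefore reflect the description as well as the system.

For the second student, any movement of material through A takes ten times the numerical flux, so its squared penalty is a hundred times greater. That solution will tend to keep A nearer its wild-type rate, and make the adjustment through B or other reactions, including biomass formation. The growth predictions need not agree. Which is higher cannot be deduced without the rest of the network, and one student might even call the gene essential while the other calls it dispensable.

Neither file is the correct one, because any objective summed over raw fluxes inherits the arbitrary scaling of the reactions. Linear MOMA would merely reduce the hundredfold factor to tenfold. Both students should minimize changes in metabolite turnover, since a tenth of the coefficient multiplied by ten times the flux gives the same production. They should separate reversible reactions into forward and backward parts, total the production of each intracellular metabolite, and minimize the summed absolute differences from wild type under the steady-state, bound and deletion constraints. Finally, they should minimize and maximize biomass flux at that optimal distance. Both files will give the same growth range.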